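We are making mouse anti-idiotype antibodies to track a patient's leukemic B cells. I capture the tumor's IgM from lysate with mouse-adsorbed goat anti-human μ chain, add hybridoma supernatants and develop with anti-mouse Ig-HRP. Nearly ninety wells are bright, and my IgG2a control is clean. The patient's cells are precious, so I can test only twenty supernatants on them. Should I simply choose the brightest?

Rescreen before spending those cells. Even adsorbed anti-μ can grab mouse IgM, so your brightest wells might contain IgM of any specificity.

1. Coat fresh plates with F(ab')2 anti-μ and develop with protein G-HRP, which is blind to IgM. Intact goat antibody would light up every well.
2. Run supernatants with and without lysate under both detectors. Include unrelated mouse IgM to test your lot, as evidence for this effect is limited.
3. Prioritize lysate-dependent double positives, then exclude those recognizing unrelated human IgM.
4. Isotype wells that protein G misses, since some may hold weak IgG.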